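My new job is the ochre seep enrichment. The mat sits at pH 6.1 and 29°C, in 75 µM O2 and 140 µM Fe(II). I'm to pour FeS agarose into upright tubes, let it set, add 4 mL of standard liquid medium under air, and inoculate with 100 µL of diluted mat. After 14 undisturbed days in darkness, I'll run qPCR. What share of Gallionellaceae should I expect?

With one substrate coming from above and the other from below, there may well be a good height for growth, but I can see nothing to keep the cells there. A cell that builds up mineral around itself is taking on ballast, so growth itself can remove it from the best place to grow.

My ballast is iron oxide, and a plug poured upright covers the whole bottom. The cells will probably collect on FeS, with almost none of the oxygen they had at the seep. I'd expect roughly a third of bacterial 16S copies at best, possibly far less, and I might have blamed that on a poor inoculum.

To have a good chance of a majority, I should let them collect beside the FeS. I'll pour a 1–2 mL base of 0.5% agarose medium and give it 30 minutes. Then I'll set 0.5–0.8 mL of FeS agarose against one wall at 45°, leaving an exposed shelf. Standard medium enriches less well even then, so I'll copy the seep's Na, K, Mg and Ca. I'll keep air on top, since less oxygen would probably starve the shelf. Uninoculated tubes should show about 70–80 µM O2 and 40–150 µM Fe(II) there, which I'll check against the seep before inoculating.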